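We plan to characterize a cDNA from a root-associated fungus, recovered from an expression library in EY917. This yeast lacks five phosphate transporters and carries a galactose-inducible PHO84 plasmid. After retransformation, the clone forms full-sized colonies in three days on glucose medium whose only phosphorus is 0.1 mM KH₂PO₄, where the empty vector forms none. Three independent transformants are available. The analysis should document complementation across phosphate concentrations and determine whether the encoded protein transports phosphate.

Use the ordinary complementation assay, with inorganic phosphate (Pi) as the sole phosphorus source. That design risks a false negative when a candidate is too weak to cover the cell's full requirement. In that event, a parallel series with 1 mM glycerol-3-phosphate provides enough background growth for a small advantage to emerge. This clone already produces colonies on 0.1 mM Pi alone, so no supplemented series is needed.

1. Prepare plates from phosphate-free yeast nitrogen base, ammonium sulfate, the appropriate dropout mix, 2% glucose and 1.5% agarose, adjusted to pH 5.8. Leave out galactose, which would induce the rescue plasmid.
2. Supply KH₂PO₄ at 0, 0.1, 1 and 10 mM, holding potassium constant with KCl.
3. Grow the three transformants and the controls to an OD₆₀₀ of 1 in their usual selective galactose maintenance medium. Wash thoroughly, then incubate for four hours in glucose medium without phosphorus.
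4. Bring each suspension to an OD₆₀₀ of 0.5 and apply 5 µL spots of a tenfold dilution series. Every plate must also carry the empty-vector mutant, the mutant expressing a known transporter, and the empty-vector wild type.
5. Keep plates at 28°C and photograph them daily for up to six days. Record the last dilution that grows, relative to the empty-vector mutant beside it. Use the zero-Pi plate to judge growth from stored phosphorus.
6. Report complementation if the transformants consistently outgrow that control when Pi is present.
7. Follow growth in liquid Pi medium for about 28 hours, with at least three biological replicates. Report these curves separately, since liquid and solid media need not give the same ranking.
8. Measure radiolabeled Pi uptake against the empty-vector background. Growth is indirect evidence, so base the transport claim and any kinetic constants on initial uptake rates.

Limit the conclusion to activity in yeast. Establishing the protein's native role will require experiments in the fungus.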